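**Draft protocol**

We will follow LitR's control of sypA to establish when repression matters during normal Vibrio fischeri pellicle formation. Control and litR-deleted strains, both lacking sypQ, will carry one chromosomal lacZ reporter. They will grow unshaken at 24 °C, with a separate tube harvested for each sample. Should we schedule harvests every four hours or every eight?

**Comments**

Repeated sampling might seem likely to disturb the cultures, but each tube is harvested only once.

More important is that the reference strain is itself a mutant. A background's defects can enter a comparison and be mistaken for the behaviour of the gene being tested. Fly geneticists meet this when an inbred control hatches poorly for its own reasons, masking the damage a maternal mutation does to embryos.

Here the background lacks a polysaccharide gene, and the error runs the other way. In static cultures without sypQ, deleting litR raises sypA activity about twofold, whereas intact cells show almost no rise. The evidence is limited and the mechanism unknown. Either schedule could therefore chart repression that normal pellicles scarcely experience, even though both strains share the deletion. Let matrix-intact strains determine the effect and the timetable:

1. Put the same reporter into wild type and a litR mutant with all matrix genes present.
2. Pilot these beside the sypQ pair at eight-hour intervals, unshaken at 24 °C.
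3. Disperse pellicle and liquid together, and read OD600 from that suspension.
4. Report the intact ratio with its confidence interval, analysing the sypQ pair separately for genetic interaction.
5. Add four-hour harvests only where the intact pair suggests a substantial difference.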